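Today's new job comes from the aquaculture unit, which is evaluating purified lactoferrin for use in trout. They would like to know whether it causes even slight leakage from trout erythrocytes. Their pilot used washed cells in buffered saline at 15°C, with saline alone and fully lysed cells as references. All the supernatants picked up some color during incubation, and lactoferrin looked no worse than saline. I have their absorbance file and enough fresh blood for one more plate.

What would make that last plate informative? Above all, it needs wells containing a harmless protein. Cells stripped of plasma can leak in saline, and adding protein can quiet that leakage. Lactoferrin could thus be saving some cells and breaking others. The pilot leaves room for activity roughly as large as the saline background.

I'll pair each lactoferrin concentration with equimolar bovine serum albumin (BSA) in the same saline. The two are close enough in size that their masses will be similar too. I'll keep both original references and collect a starting supernatant. From the final hemoglobin absorbances, the percentage I want is 100 × (A_lactoferrin − A_BSA) / (A_lysed − A_BSA).

Albumin protection is a practical observation, and I don't know its size for trout cells in the cold. Reporting saline next to BSA will show it. If saline is higher, it cannot serve as zero, and if they agree, the choice hardly matters. I'll also save wells for another inert protein, because I'd trust a slight effect only if it exceeded both and increased with concentration.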